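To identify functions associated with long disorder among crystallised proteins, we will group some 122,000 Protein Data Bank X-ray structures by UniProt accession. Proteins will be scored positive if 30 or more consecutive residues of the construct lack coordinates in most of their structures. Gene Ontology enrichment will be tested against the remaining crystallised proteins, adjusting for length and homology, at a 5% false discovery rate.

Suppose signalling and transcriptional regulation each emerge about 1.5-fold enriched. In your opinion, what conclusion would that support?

If this conclusion turned out wrong despite sound length, homology and false discovery corrections, I would look first at what happened before deposition. Crystallographers routinely remove disordered tails and linkers. A transcription factor with hundreds of disordered residues may appear only as its compact DNA-binding domain and score negative, whereas a metabolic enzyme is often crystallised whole. None of the adjustments can recover sequence that never entered the construct. This is common enough to change the effect size considerably, but it probably removes more disorder from regulatory proteins than from the background. I would expect it to weaken these enrichments, and the question is already restricted to crystallised proteins.

Next I would ask whether missing coordinates could produce the enrichment without disorder. A folded domain on a flexible hinge can vanish from the map, as can poorly resolved parts of large complexes, and both occur in signalling and transcription. To explain everything, though, such cases would have to supply an excess amounting to about a third of all positives in each category. Requiring 30 consecutive residues missing in most structures removes short gaps and many crystal-specific accidents, although it helps less for proteins solved once. I think some contribution is likely, but an entirely spurious result is not. Checking that the enrichment persists in better-resolved structures would address much of that doubt.

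I would conclude that, among crystallised proteins, long unresolved segments consistent with disorder are moderately associated with signalling and transcriptional regulation, beyond what length and homology explain. That fits the established role of flexible regions in regulation. The 1.5-fold figure applies to the crystallised constructs, so I would not present it as a proteome-wide estimate or as evidence that these particular segments perform those functions.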